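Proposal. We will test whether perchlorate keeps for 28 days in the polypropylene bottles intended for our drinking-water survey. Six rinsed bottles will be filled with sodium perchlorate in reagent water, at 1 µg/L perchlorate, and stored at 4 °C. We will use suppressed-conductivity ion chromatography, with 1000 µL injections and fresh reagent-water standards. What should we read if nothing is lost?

Review. A trace target, a large sample and a clean calibration together suggest interference, but that requires something in the sample which the standard lacks. In a competitive vaccine assay, for instance, a preservative absent from the standard lowers the sample's signal. In tap water, major anions can depress perchlorate readings near 1 µg/L by 30–50%, especially with larger injections and lower levels. Labs differ on this, so the later survey should check its own recovery.

These bottles, though, will hold the same liquid as the standards, with no chloride or sulfate to raise an interfering peak. Expect 1 µg/L within ordinary scatter. Run the test as written, injecting directly, and interpret any decline beyond that scatter as loss during storage.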